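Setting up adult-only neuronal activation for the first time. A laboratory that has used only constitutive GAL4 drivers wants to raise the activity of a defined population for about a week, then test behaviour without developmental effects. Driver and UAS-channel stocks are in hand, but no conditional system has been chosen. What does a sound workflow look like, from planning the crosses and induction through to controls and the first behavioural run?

I'd use tub-GAL80ts, which keeps your existing driver off at 18°C and releases it at 29 to 30°C. I'm assuming a constitutively functional channel such as NaChBac. If yours is TrpA1, skip GAL80ts, rear at 18 to 21°C and activate at 27 to 29°C.

- Build a stock carrying GAL80ts and the driver, choosing an insertion on a different chromosome. Allow about two months, and ideally backcross the lines five generations into one background first.
- Cross about ten virgins to five UAS-channel males per vial at 18°C. Adults take about 19 days, so stagger crosses weekly.
- Collect adults and let them mature for three to five days at 18°C. Move half to 29°C for seven days, about 20 per vial, with humidity, a 12:12 light cycle and fresh food every two days.
- Run the experimental genotype and both parental controls, each outcrossed to your background strain, at both temperatures. Heat alters behaviour and speeds ageing, so the result you want is a genotype difference that depends on induction.
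- Check expression on days zero, two and seven using the channel's tag or UAS-GFP, and stain late larvae for leak.
- Confirm activation on day seven. NaChBac excites some neurons but can nearly silence Kenyon cells, even while axonal and dendritic calcium responses look normal. Patch about ten cells per group in vivo and count fast spikes against injected current, excluding slow plateaus and comparing with induced controls. If you can't patch, image responses in the cell bodies with GCaMP, including nonresponders. A GFP-tagged channel needs a red indicator. If activity falls, choose another activator and check it likewise.
- Test at 25°C after an hour or two of acclimatisation, at a fixed time of day, blind and with genotypes interleaved. NaChBac persists after cooling, whereas TrpA1 stops acting within minutes. Start with eight to twelve groups per condition, or about 30 flies for individual assays, across three independent crosses, and include a climbing test.

If heat disrupts your behaviour, use auxin-inducible AGES, with 10 mM auxin in the food, which also keeps your driver. CsChrimson with dietary retinal is better if you need patterned stimulation.

While the stock is being built, put wild-type flies through the whole temperature schedule and assay. You'll learn early whether the behaviour survives a warm week.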